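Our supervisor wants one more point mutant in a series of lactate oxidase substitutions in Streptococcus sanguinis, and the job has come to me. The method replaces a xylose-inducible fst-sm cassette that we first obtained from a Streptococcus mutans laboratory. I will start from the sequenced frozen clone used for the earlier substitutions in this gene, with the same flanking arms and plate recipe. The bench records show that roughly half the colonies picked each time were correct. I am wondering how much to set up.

I should run the established protocol and pick about eight colonies. With roughly half expected to be correct, ln(0.05)/ln(1 − 0.5) rounds up to five colonies for a 95% chance of a hit, and eight raises that chance above 99%.

Extra groundwork is needed when an inducible cassette enters a new species, strain, or locus, or when its exact allele is uncertain. In those cases, one repressor residue can decide whether selection works at all, and success in S. mutans offers little assurance. I would then sequence the cassette and compare variants with and without xylose at the intended site.

Here I am thawing the same sequenced clone that produced the rest of the series. The host, allele, and insertion site are unchanged, and our own recovery of mutants already shows that selection works there. Where the cassette first came from has no bearing on this round.

I will transform with the new fragment, include the usual no-DNA control, and plate on xylose. Then I will check marker loss and sequence the substitution. Any resulting phenotype will get our routine complementation test.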